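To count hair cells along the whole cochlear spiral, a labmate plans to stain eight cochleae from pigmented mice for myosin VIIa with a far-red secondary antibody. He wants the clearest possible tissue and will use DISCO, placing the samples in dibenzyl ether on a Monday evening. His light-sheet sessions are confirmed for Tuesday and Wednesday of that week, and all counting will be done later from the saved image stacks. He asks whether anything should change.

Most people would reach for DISCO to get the clearest tissue, and here that is right. Trouble comes when stained cochleae from pigmented mice stay in dibenzyl ether for more than one to two weeks. Almost all then show nonspecific far-red and near-infrared strial fluorescence, which can be brighter than the label. Such a wait would call for clearing in ethyl cinnamate. His samples will all be imaged within two days, comfortably inside the one-week limit, so switching would sacrifice transparency needlessly. He should run the protocol as written.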